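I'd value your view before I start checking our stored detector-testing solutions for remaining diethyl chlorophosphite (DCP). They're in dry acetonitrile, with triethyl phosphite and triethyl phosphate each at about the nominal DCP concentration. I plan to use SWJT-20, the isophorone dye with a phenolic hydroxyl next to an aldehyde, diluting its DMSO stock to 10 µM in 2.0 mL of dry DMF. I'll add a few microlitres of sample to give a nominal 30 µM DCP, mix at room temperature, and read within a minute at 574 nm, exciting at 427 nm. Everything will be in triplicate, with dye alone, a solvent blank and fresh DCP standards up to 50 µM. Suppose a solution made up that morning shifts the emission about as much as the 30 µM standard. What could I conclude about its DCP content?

You could conclude that it contains about its nominal amount of DCP, equivalent to roughly 30 µM in the cuvette. Multiply by your dilution factor to get the concentration in the original solution, with the precision set by your triplicates and calibration.

The question I'd ask is whether the other two phosphorus compounds could supply or suppress that signal. DCP reacts quickly with the phenol because it has a labile P–Cl bond. Triethyl phosphate has only ethoxy groups, which are poor leaving groups, and is essentially inert here. Triethyl phosphite deserves a little more thought, since it can exchange with phenols or add to aldehydes. Those reactions generally need much higher concentrations and heat, catalysis or time, though. You have about 30 µM phosphite, 10 µM dye and less than a minute at room temperature, so I would expect negligible conversion, even with the trace of acid that DCP releases.

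Masking looks no more likely. Neither compound absorbs at 427 or 574 nm, and both are far too dilute for appreciable collisional quenching. Neither should consume DCP in dry acetonitrile over a morning, and swapping chloride and ethoxy groups between DCP and triethyl phosphite just regenerates the same pair.

Your standards also extend above the reading, and the blank covers the added solvent. I would record that morning's solution as being at approximately full strength.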